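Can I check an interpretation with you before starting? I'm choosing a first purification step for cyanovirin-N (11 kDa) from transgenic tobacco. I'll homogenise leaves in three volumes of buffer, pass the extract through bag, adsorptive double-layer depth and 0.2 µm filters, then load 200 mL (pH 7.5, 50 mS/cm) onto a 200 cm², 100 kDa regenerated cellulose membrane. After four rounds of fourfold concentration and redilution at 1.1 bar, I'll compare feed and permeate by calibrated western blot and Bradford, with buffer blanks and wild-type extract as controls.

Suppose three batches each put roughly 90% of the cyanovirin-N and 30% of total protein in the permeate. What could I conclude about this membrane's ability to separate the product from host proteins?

You could conclude that the membrane gives a reproducible, roughly threefold enrichment (0.90/0.30), removing about 70% of host protein at 90% product recovery under these conditions.

That fits the sizes involved, since an 11 kDa protein should pass while abundant RuBisCO, at about 550 kDa, stays behind. Phenolics or DNA could in principle foul the membrane or bind proteins, but adsorptive filtration reduces their load, high salt weakens electrostatic binding, and regenerated cellulose binds little. Serious interference would also hold back product, yet your recovery is near the ideal of over 99% for four rounds. This is a useful first step, leaving a dilute permeate with smaller host proteins for chromatography to remove.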